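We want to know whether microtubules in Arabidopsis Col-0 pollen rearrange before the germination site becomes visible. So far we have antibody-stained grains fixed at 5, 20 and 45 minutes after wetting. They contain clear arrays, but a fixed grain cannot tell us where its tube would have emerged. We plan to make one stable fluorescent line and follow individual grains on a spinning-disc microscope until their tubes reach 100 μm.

Most people would first fuse GFP to tubulin. Consider, though, what a pixel records: filament-bound marker plus free marker. Contrast is roughly bound signal divided by free signal, so raising both together gains little.

In Arabidopsis grains, tagged tubulins stay largely diffuse, even pollen isoforms expressed from native promoters in their own mutants. The cause is unproven, and EB1 fusions also fail. Since your antibodies show that polymer exists, what you need is a probe that binds along it.

1. Transform wild type with LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain. Verify the domain's source first, as both Arabidopsis and mammalian origins are described.
2. Excess binder can bundle filaments, so make a moderately fluorescent line homozygous, requiring filaments in both grains and tubes.
3. Confirm that germination, tube growth and fertility remain normal.
4. Begin filming dry grains in a humid dish, then add germination medium containing 0.5% agarose.

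Evidence is limited and results vary between labs, so check both stages against anti-β-tubulin staining of wild-type pollen.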